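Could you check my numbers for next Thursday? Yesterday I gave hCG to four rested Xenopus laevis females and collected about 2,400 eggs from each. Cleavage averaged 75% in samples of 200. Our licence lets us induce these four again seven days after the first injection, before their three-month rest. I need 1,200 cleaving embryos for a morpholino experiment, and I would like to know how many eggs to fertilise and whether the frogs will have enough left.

The usual calculation is 1,200 / 0.75, or 1,600 eggs, with some worry about smaller clutches. Its flaw is that it assumes unchanged fertilisability, which is where any shortfall is more likely to be. The ovary holds oocytes at all stages, so you can expect about 2,400 eggs per female again.

Multiply your first cleavage proportion by 0.65, which gives about 0.49. You then need 1,200 / 0.49, or roughly 2,500 eggs. Prepare about one and a half times the dishes you would otherwise have used, with sperm to match. Your four frogs should cover that comfortably.

Draw eggs from all four and keep their clutches apart, because any one can fail. Score cleavage as soon as it appears, and fertilise more eggs if you are behind.

The drop in cleavage is less well established than the steady egg yield, and it may be milder for you. Over several cycles, replace 0.65 with your own ratio of mean second-session to mean first-session cleavage, fertilising eggs from rested females alongside to reveal bad days.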